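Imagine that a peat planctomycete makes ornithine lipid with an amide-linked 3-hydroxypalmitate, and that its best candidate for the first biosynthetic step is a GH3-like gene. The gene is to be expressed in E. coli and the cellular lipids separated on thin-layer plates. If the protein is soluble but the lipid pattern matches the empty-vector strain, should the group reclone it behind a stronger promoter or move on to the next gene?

A spot requires active enzyme, available substrates and product that survives to be detected. A blank does not say which was missing. Moving on assumes the enzyme is wrong, while recloning assumes there is too little of it. Neither follows.

The GH3-like OlsH of Singulisphaera acidiphila is clearly active in supplemented lysate yet can give nothing in living E. coli, although that negative is thinly documented and unexplained. This homologue might do likewise, so supply the substrates directly.

Combine 100 µL of extract at 1.5 mg/mL protein with Triton-dispersed fatty acid at 10 mM, 50 mM Tris at pH 7.9, 4 mM ATP, 2 mM MgCl₂ and 35 µM [¹⁴C]ornithine in 200 µL. After 30 minutes at 30 °C, extract by Bligh–Dyer and look for labelled lipid on plates, beside empty-vector reactions.

The signal also depends on the acid. OlsH gives far less with the hydroxy acid than with palmitate, so test palmitate and 3-hydroxypalmitate separately. Postpone both options and keep the gene if either acid gives product. If neither does, try other substrates and a known active enzyme before moving on.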